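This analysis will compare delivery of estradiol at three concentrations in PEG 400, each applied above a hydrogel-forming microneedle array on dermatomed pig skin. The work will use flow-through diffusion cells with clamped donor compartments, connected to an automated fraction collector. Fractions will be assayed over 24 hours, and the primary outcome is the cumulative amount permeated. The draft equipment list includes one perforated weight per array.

PEG 400 scarcely swells these needles, so any that escape a loose weight before absorbing skin water will deliver nothing, confounding the concentration comparison. We will therefore surround each inserted array with a 0.5 mm spacer for swelling, cover both with a rigid open grid, and clamp the stack into the cell before adding solution. Because supporting evidence is limited to small-scale Franz cell work, a pilot will confirm that needles finish swollen and embedded. Zero delivery with unswollen needles and only an imprint will be reported as failed retention.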